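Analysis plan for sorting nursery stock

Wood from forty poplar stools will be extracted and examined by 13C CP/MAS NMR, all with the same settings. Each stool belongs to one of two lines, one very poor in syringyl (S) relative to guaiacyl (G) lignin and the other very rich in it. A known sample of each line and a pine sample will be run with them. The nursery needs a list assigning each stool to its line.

We will use the laboratory's routine pine subtraction. That procedure causes trouble when the ratios themselves are wanted or when similar trees must be ranked, because in poplar it returns around half the HSQC NMR value and draws samples closer together. Such work is better served by constrained peak fitting, checked on a few local samples because laboratories' results vary.

Here the only output is membership in one of two widely separated groups, measured identically. Subtraction still distinguishes clearly high from clearly low material, and the known samples will pass through the same calculation as the unknowns. Neither fitting nor HSQC is needed for that decision.

For each spectrum, we will scale the pine template to match at 148 ppm and subtract it. The remaining area around 153 ppm, divided by the area of the scaled template's G band, will serve as a sorting score. We will plot all forty scores with those of the two known samples, then assign the upper group to the S-rich line and the lower group to the S-poor line.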